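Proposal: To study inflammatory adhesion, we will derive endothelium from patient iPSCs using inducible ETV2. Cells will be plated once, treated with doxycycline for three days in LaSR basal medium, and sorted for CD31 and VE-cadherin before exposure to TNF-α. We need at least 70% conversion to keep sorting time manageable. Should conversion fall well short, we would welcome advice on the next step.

Review: The contingency needs to recognise that efficiency will be known for one recipe only. A figure obtained that way is easily taken as a property of the active ingredient, although the supposedly neutral background contributes too. Troubleshooting then goes after the wrong component.

In this proposal ETV2 would take the blame, or perhaps the patients' genotype, while LaSR basal passed unexamined. Yet ETV2 can give only about 30% double-positive cells in that medium, compared with about 80% in mTeSR and over 90% in plain DMEM/F12. The explanation is not established. You could miss your threshold with perfectly serviceable lines and spend months remaking them.

Please state that base medium and passaging will be tested before the factor is judged inadequate. Start with those three media side by side, keeping maintenance culture and added growth factors the same. Leave insulin out of the DMEM/F12, because it lowers ETV2 conversion. In each medium, also replate some wells on day 2, at about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and doxycycline. That step can greatly improve SOX17 conversion, although ETV2 may not need it. If undisturbed cells in DMEM/F12 clear your threshold with a good yield, simply adopt that medium.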